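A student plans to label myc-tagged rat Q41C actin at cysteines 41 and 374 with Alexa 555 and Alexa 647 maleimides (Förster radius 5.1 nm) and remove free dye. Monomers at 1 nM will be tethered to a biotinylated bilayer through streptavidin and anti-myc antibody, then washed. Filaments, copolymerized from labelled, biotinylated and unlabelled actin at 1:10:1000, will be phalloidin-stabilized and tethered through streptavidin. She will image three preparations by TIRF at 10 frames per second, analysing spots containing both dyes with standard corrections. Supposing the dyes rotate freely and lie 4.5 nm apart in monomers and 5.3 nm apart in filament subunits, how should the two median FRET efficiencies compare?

FRET efficiency falls steeply with dye separation: E = 1/[1 + (r/R₀)⁶]. Freely rotating dyes justify using R₀ = 5.1 nm in both states. Maleimides label the two cysteines in mixed combinations, but selecting spots with both dyes excludes donor-only and acceptor-only molecules, and swapping the dyes between sites leaves their separation essentially unchanged.

In filaments, transfer to a neighbouring subunit could add signal. However, only about one subunit in a thousand is labelled, so the chance that any of its four nearest neighbours carries dye is roughly 0.4%. At about 370 subunits per micrometre, labelled subunits average nearly 3 µm apart. Most spots therefore report a single subunit, and occasional overlaps will barely move the median.

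For monomers, E = 1/[1 + (4.5/5.1)⁶] ≈ 0.68. For filament subunits, E = 1/[1 + (5.3/5.1)⁶] ≈ 0.44.

The median efficiency should be clearly higher in monomers, about 0.68 against 0.44, reflecting the 0.8 nm greater separation of the dyes in filaments.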